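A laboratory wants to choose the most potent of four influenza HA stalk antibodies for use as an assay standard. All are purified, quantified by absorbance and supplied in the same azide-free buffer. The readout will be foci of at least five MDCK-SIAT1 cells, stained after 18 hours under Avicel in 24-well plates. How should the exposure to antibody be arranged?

Differences in formulation often spoil such rankings, but these samples share one buffer.

More important is that the endpoint combines an early step with a later one. Inhibitors offered only during the early step are ranked on just part of what they can do. Here, antibody confined to the inoculum would be tested against entry and hardly at all against spread, so the best overall inhibitor might be discarded.

The overlay can account for most of a stalk antibody's potency against multicellular foci. For the one antibody with good evidence, preincubation adds next to nothing, whereas an antibody-free overlay raises the EC50 roughly tenfold. The four candidates need not suffer equally.

Therefore give each one eight threefold dilutions in triplicate, present during preincubation, during the hour of adsorption, and at full final concentration in the 0.5% Avicel. Rank them on those curves. Omit preincubation in later work only if the winner's overlay-only EC50 matches its continuous-exposure value.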